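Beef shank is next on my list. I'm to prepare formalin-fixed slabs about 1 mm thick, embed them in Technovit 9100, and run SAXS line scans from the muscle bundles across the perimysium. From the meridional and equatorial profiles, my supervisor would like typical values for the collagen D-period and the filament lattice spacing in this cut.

Ordinarily I'd fit at native peak positions, but both fits would fail. This embedding abolishes collagen's peaks, even though ethanol spares them, and moves the surviving myofibril peaks to roughly 1.4 times native q. A peakless perimysium could still be full of collagen.

Little material supports this, so I'll begin with three slabs from one shank: raw, stopped just short of embedding, and embedded. Wide-q scans will show which stage changes what. Our typical values need to be near native, so they will come from unembedded formalin-fixed slabs, sealed to stay moist.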